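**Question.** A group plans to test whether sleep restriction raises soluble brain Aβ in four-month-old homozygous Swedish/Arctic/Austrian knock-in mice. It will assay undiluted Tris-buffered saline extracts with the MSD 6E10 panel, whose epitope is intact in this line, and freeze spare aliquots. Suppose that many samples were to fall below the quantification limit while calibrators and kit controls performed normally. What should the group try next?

**Model answer.** A faulty plate or reader would be most people's first thought, but normal calibrators and controls argue against both.

The detector was apparently preferred because a mutation spares its binding site. Reasoning of this kind quietly turns "unaffected by the mutation" into "best available". Yet performance in tissue also depends on nonspecific signal, on whether the site is exposed and on which fragments are present, while a competing antibody may bind adequately despite a mismatch.

The overlooked competitor here is 4G8, whose epitope contains the Arctic residue. Assuming that it must be worse, the group might decide that soluble Aβ cannot be measured at this age. It might then move to older, plaque-bearing animals and lose the chance to study an early effect of sleep.

The next thing to try is the 4G8 panel, which has been reported to be more sensitive in just this kind of brain. The basis is thin and the gain is of unknown size, so rescue is not assured. Its ability to see N-terminally truncated peptides is one untested explanation.

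The group should pool spare aliquots and run both panels side by side, beginning without dilution and titrating down. Taking Aβ40 and Aβ42 in turn, it should look for the panel that remains quantifiable at the greater dilution and passes linearity and spike-recovery checks. If that is 4G8, it should rerun every animal on it and present the sleep effect as a fold change, in which any constant under-reading of Arctic peptide should cancel.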